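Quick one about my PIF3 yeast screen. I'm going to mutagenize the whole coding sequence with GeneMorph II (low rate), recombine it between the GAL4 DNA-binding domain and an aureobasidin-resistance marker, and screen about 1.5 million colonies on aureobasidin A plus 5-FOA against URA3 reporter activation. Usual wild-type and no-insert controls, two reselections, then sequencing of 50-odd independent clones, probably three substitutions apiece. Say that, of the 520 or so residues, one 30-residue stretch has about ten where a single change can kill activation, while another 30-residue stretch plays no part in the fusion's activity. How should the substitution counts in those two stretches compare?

Error-prone PCR scatters changes fairly evenly, and your selection then keeps clones that have lost activation but still translate through to the resistance marker. That removes most stops and frameshifts, so a typical survivor carries one causal missense change and about two passengers.

Could passengers blur the comparison? Fifty clones give about 150 substitutions, of which roughly 100 are passengers. Spread over 520 residues, that's about six per 30-residue stretch, with chance putting it anywhere from about two to eleven. That's what the irrelevant stretch should show.

The critical stretch gets a similar background plus the causal hits. If it's the only place where one change can kill activation, nearly every clone should have a hit there, giving roughly 50 to 55 substitutions, or eight to ten times as many. Even if it supplied only half the causal changes, you'd see about 30 against six. Its hits should also pile up on those ten residues, around five apiece if it accounts for all the clones, while the other stretch shows mostly scattered singletons.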